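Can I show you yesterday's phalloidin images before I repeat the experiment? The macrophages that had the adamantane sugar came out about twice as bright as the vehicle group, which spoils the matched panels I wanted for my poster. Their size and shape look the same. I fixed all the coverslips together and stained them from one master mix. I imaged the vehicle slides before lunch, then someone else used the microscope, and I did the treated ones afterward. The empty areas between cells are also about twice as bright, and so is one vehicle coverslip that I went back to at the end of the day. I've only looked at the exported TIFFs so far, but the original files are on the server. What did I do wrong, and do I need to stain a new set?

You almost certainly don't need to restain. The background and the revisited vehicle coverslip both doubled, which points to changed microscope settings or export scaling rather than the sugar.

Open the originals in Fiji with Bio-Formats and compare raw intensities, exposure, laser power, gain and binning. If the raw intensities match, just export again with identical display limits.

If they differ, reimage both groups in one sitting with the light source warmed up and one saved configuration, set to avoid saturation. Do that even if the metadata match, since manual adjustments aren't always recorded. Keep the slides dark at 4 °C and go back within a few days, as phalloidin staining fades. On a shared microscope, reload your settings whenever you sit down.

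If a smaller difference remains once the backgrounds match, leave it in the panels, since adamantane sugar can itself raise F-actin, at least in RAW 264.7 cells.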